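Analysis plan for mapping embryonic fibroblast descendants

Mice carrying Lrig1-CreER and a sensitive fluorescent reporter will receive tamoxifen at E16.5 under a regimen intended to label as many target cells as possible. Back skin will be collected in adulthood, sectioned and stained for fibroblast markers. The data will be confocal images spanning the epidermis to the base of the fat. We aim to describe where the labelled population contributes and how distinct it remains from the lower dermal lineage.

Efficiency. We will measure labelling in a pilot litter before fixing our expectations, because a given dose does not guarantee a given level of recombination.

Expected distribution. If induction is sparse, label should lie predominantly in arrector pili and dermal papilla. If it is efficient, we expect label in those structures and papillary dermis, together with abundant sheath cells and some reticular fibroblasts. The adipocyte layer should be mostly negative, apart from occasional Sca1+ cells. A strict reading of the two-lineage model would miss an entire labelled layer, so reticular dermis will be measured as an outcome and will not serve as a negative control.

Controls and exclusions. Uninduced mice of the same genotype will establish leakiness. Reticular label will not be grounds for removing an animal.

Scoring. For each animal and fibroblast compartment, we will calculate:

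Labelled fraction = reporter-positive PDGFRα+ cells / all PDGFRα+ cells.

Sheath cells will be recorded separately from interfollicular fibroblasts, and mature adipocytes separately from adjacent stroma.

Cell identity. Deep cells will be checked with Sca1. Dlk1 protein is absent at this age, and CD26, although papillary in neonates, marks most adult reticular fibroblasts.

Hair cycle. All samples will be taken in telogen. Stages must match because current Lrig1 expression rises from few fibroblasts in telogen to nearly half in anagen.

Lineage separation. A parallel Dlk1-CreER cohort will be induced at E16.5. Its label should remain in the lower dermis, and we will compare the two maps compartment by compartment.

Interpretation. Depth alone will not be taken as evidence of migration or changed fate. Any added treatment will have an identically induced vehicle group. We will leave open whether deep label reflects recombination in weakly expressing cells or later mixing. The evidence behind these expectations is limited and mostly from adults, so we will measure the reticular fraction afresh at any younger age.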